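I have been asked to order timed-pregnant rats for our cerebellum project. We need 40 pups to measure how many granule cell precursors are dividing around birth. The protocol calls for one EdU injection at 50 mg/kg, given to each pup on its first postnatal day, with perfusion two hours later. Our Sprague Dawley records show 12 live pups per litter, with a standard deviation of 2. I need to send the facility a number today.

Can I trust our usual litter size? I would doubt it if the mothers were getting this dose, because a single EdU injection above about 25 mg/kg during pregnancy can mean fewer live births. Then I would drop to 10 to 25 mg/kg before buying extra animals. But we inject the pups themselves, so each litter is already born before any exposure. Our records apply. Four pregnant dams should give 48 pups, with an approximate 95% lower bound of 48 − 1.645 × 2 × √4, or 41. I will order four.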